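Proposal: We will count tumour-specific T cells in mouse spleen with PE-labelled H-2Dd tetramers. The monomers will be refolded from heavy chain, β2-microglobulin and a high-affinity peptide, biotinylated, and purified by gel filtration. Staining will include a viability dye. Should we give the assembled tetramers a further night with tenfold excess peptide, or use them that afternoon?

Review: Dead cells often mimic rare positives, but your viability dye will exclude them.

Same-day use would concern me if the ligand first had to dislodge a stabiliser, because washing cannot remove one that is still attached. That happens with empty H-2Dd held by the chaperone TAPBPR. Even a high-affinity peptide leaves chaperone behind after an hour, and half-maximal staining takes about 2.5 times more tetramer. Such preparations need tenfold peptide overnight at 4 °C, and a gel confirming that TAPBPR has gone.

Your monomers, however, fold around their peptide and never meet TAPBPR. There is nothing to displace, so the extra night would buy nothing. Assemble the tetramers as usual and stain that afternoon.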